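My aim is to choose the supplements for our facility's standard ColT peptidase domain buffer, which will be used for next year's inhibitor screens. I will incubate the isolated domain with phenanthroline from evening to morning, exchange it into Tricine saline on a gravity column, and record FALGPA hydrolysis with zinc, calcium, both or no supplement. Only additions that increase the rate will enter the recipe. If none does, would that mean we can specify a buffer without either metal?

That outcome would not justify omitting them. After overnight phenanthroline, this domain fails to recover with zinc, calcium or their combination. After EDTA, the combination raises its activity as much as about fourfold. Your selection rule could thus reject two metals the enzyme needs and carry that mistake into every screen.

Please make EDTA the primary treatment. Experience with this effect varies from lab to lab, so confirm it with the following comparison before fixing the recipe.

1. Set up solvent-matched portions containing 10 mM EDTA, 10 mM phenanthroline and no chelator. Leave them at 4 °C overnight.
2. Exchange each into 250 mM Tricine, 400 mM NaCl, pH 8.2, using separate desalting columns.
3. At 0.1 mg/ml protein, supplement aliquots of each with nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both salts. Wait 30 minutes at 4 °C.
4. Record FALGPA hydrolysis at 25 °C in buffer containing the corresponding supplements.
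5. Report rates as percentages of the unstripped portion given both salts, and compare each with its own unsupplemented baseline.

Considerable activity should survive either chelator, so don't take that remainder as proof that metals are unnecessary. Also expect little from either salt alone after EDTA. The tube containing both is the one that should guide the recipe.

Where that tube shows no gain, repeat the desalting, try a range of zinc concentrations and extend the incubation. A gain at that stage would suggest residual chelator or inadequate reloading. Continued failure would suggest lasting damage, though it would not identify the cause.

Base the specification on whichever treatment permits recovery, or on either if both do. If the pair rescues the EDTA sample while the phenanthroline sample stays flat, put both metals in the screening buffer.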